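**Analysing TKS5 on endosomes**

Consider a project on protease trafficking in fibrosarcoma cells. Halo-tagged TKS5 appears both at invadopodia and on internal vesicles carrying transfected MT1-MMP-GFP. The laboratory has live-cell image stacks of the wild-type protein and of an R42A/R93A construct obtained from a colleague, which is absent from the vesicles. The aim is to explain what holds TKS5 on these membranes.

Although commonly labelled a lipid-binding mutant, R42A/R93A carries two separable defects. R42A eliminates detectable phosphoinositide binding, yet leaves MT1-MMP association and most endosomal recruitment intact. R93A leaves most lipid binding intact, yet eliminates association and recruitment. Combining them makes a modest lipid input appear essential, and routine checks of expression, folding or other domains will not reveal the error.

**Separate the activities.** Build each single substitution in full-length TKS5 and in the PX domain alone. Assay every construct for lipid binding and for co-immunoprecipitation with candidate partners on the vesicle, including the MT1-MMP used to label it. Select mutants that lose one activity and retain the other. The retained activity also argues against gross misfolding. All later interpretation depends on this step.

**Quantify recruitment.** Outline vesicles in the GFP channel and measure Halo intensity inside them. Compare cells with similar levels of both proteins, because excess MT1-MMP can itself drive recruitment. Simply counting cells with puncta can hide partial losses.

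**Remove the lipid.** Follow wild-type TKS5 for 15 minutes after adding the VPS34 inhibitor SAR405 at 6 µM to deplete endosomal PI3P. Invadopodial TKS5 relies on a different lipid and should remain as an internal control.

**Remove the partner's tail.** Express intact or cytosolic-tail-deleted MT1-MMP in knockout cells. In parental cells, native MT1-MMP can sustain recruitment and disguise the requirement.

**Interpret the results together.** Assign roles to both inputs when drug treatment and tail deletion corroborate the single mutants. The double mutant alone establishes only a need for an intact PX domain.

The evidence for this pattern comes chiefly from cancer lines overexpressing MT1-MMP, and lipids may count for more at native levels or on other membranes. Lipid strips are qualitative, so use liposomes to check for residual binding. The MT1-MMP association may be indirect.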